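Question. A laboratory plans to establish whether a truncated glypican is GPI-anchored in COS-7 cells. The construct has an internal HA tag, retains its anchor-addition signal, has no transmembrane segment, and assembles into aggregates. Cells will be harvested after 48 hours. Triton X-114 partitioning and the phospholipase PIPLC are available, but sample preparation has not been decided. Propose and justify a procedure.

Model answer. Transmembrane proteins also enter detergent, but this construct has no such segment to confuse matters.

The important feature is that a small site must be recognised within a dense assembly. Recognition requires contact, so tightly packed targets tend to be undercounted. An antibody can likewise stain a protein throughout a cell yet miss it in compact nuclear bodies, possibly because its sites are masked or it penetrates poorly.

Here detergent must contact the anchor. Aggregated GPI proteins can remain substantially in the aqueous phase, probably because the lipid lies inside the aggregate. If this glypican behaves similarly, native partitioning would falsely suggest an unanchored population.

The lysate should therefore be denatured before it is ever separated. Reserve a native sample for comparison, and incubate 120 µL with an equal volume of 6 M guanidine hydrochloride for 45 minutes. Dilute with 150 µL of 2% and 1,000 µL of 0.1% Triton X-114.

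Digesting now would give a false negative, since PIPLC is ineffective at about 0.5 M guanidine, presumably through inhibition. Instead, warm to 37°C, centrifuge and remove the aqueous phase. Bring the 50 µL detergent phase to 600 µL with the 0.1% buffer, chill until clear, and incubate with or without 8 U PIPLC for 2.5 hours at room temperature. After another separation, enzyme-dependent depletion of the detergent phase indicates an anchor.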